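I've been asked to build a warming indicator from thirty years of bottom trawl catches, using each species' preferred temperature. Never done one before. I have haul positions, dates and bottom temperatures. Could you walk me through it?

I'd use the community temperature index, which is the average preferred temperature of the fish in each haul.

Keep consistently identified species, one season and strata sampled throughout. Standardise catches by swept area or tow duration. Give each species one fixed preference, using its catch-weighted mean bottom temperature across all years. If your survey covers little of its range, use published values, such as AquaMaps.

For each haul, average those preferences, weighted by log(1 + catch rate). Average hauls within strata, then combine strata by area for each year. Fit a trend in °C per decade, allowing for autocorrelation, and compare it with bottom temperature, expecting some lag.

Finally, rerun it with presence only, and dropping each dominant species in turn, because fishing down one cold-water stock can mimic warming.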